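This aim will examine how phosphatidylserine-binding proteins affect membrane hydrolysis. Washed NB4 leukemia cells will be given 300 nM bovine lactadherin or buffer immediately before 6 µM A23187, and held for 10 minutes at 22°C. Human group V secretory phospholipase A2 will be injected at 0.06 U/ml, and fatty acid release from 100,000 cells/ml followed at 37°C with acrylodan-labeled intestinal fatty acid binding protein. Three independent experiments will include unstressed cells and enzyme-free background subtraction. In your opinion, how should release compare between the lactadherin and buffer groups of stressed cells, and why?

I start with the probe, whose emission shifts when it binds free fatty acid. It reports fatty acid available in solution, whatever its source. A23187 should raise cytosolic calcium, expose phosphatidylserine and loosen lipid packing, making the cells better substrates for group V phospholipase. Lactadherin binds phosphatidylserine with nanomolar affinity, so 300 nM should cover much of that surface at this low cell density.

Could I get a lower signal without any inhibition? Lactadherin might sequester the ionophore and weaken the stress. But the ionophore is in twentyfold excess and partitions rapidly into membranes, so each protein would need to capture many molecules. One-to-one binding would remove only 5%, and I see no reason to expect more.

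I also wonder whether something could add to or hide the signal. Ionophore fluorescence and endogenous lipase activity should largely disappear with matched enzyme-free subtraction. Lactadherin could conceal released fatty acid by binding it, but it recognizes phospholipid headgroups and is not an albumin-like carrier. If it did not protect the membrane, I would therefore expect similar curves in both stressed groups, well above those of unstressed cells.

I expect clearly slower and lower fatty acid release with lactadherin, because it occupies the phosphatidylserine-rich regions where the enzyme would dock. Release should move toward the unstressed level, although some should remain because group V enzyme can also attack phosphatidylcholine-rich membrane.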